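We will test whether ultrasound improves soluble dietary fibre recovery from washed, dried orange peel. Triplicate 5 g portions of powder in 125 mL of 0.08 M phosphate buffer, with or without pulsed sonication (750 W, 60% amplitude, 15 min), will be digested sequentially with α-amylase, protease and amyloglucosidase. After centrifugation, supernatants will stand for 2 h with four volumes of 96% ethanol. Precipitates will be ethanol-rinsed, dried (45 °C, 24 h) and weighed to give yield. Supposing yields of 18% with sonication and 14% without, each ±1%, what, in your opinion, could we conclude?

Let's follow the mass. From 5 g of peel we weigh 0.70 g without sonication and 0.90 g with it, so we have 0.20 g to explain. Washing has already removed most free sugars and soluble salts. What remains is rich in pectin, very roughly a gram of it, which cavitation and the accompanying heat can loosen from the walls. Whatever stays attached leaves in the centrifuge pellet, and very short fragments are later discarded with the ethanol.

Could the extra mass be released protein or minerals? We start with roughly 0.3 g of protein and 0.15 g of ash, so nearly half of their combined total would have to reach the precipitate only in the sonicated samples. But protease turns much of the protein into peptides that stay in ethanol, and accessible minerals dissolve in both arms. Pectin is a much likelier source.

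Next we meet something we added ourselves. The buffer contains 10 mmol of phosphate, roughly 1.2 to 1.4 g as sodium salts. Some can precipitate in about 77% ethanol, particularly if the digest is near neutral, and neither an ethanol rinse nor drying reliably removes it. Even a tenth would add about 2.5 percentage points to the yield. That matters for the absolute figures, but with the same buffer and final pH in both arms, it should largely cancel in the difference. Residual water after drying at 45 °C is also too small to explain the gap, since it would need to make up an extra fifth of the sonicated precipitate.

We can conclude that sonication, including any heating it causes, improves recovery by about four percentage points, most likely by solubilising pectin. We should call 18% and 14% crude ethanol-precipitable yields, and correct for ash, protein and a reagent blank before quoting them as soluble fibre contents.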